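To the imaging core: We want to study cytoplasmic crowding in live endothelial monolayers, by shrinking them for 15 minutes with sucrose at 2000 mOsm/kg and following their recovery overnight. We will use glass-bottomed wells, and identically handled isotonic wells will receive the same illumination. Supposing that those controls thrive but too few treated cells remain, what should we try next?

Reply: Phototoxicity would be most people's first thought, but thriving controls under the same light argue against it.

Notice instead that you would have tried only one route to the state you want. When an experiment like that fails, the route and the state are equally plausible culprits. Your state is a crowded cell and your route is concentrated sugar, so you might declare that degree of crowding unsurvivable, and abandon it, when another solute would permit it.

Attached endothelial cells can tolerate NaCl better than sucrose at the same nominal osmolality. Nobody has settled why, and not all labs find it, so please test it before switching. Run the two in parallel at 500, 1000, 1500, 2000 and 2500 mOsm/kg, verified by osmometry, and compare yields after 24 hours. Image cell volume as well, since salt might spare cells simply by entering and shrinking them less. For work that you mean to attribute to crowding, stay within the range that both solutes allow.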